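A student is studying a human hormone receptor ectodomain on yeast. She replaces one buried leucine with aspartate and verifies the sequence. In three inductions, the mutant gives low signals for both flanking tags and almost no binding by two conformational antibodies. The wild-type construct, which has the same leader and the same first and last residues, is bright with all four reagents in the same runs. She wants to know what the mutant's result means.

Question 1: When can construct boundaries produce this pattern?

They can do so when a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold is included, lowering both tags and conformational binding.

Question 2: Does that explain this result?

It does not. The wild type has identical ends and displays and binds well, so no trimming is needed.

Question 3: How should she proceed?

She should divide each mutant geometric mean by the wild-type value and report the usual interpretation, that burying a charge probably destabilized the fold and reduced display.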